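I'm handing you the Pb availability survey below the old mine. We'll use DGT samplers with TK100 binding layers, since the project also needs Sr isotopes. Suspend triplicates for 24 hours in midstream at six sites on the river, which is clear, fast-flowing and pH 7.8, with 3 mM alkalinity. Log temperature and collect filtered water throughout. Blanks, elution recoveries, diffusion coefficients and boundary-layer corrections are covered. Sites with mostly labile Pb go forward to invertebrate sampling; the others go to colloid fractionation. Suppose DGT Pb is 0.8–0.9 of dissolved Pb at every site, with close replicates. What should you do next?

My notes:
A ratio of 0.8–0.9 reads as mostly labile Pb, but close replicates would share any systematic error, so I need to see whether something could produce that number falsely.

The unusual component is the TK100. With 3 mM alkalinity this river probably carries plenty of calcium, which competes for the resin and could limit Sr uptake within a day. Pb is held much more strongly by the crown ether, however, and a binding layer that was failing would collect too little and push the ratio down. I would have had to consider that seriously with a low result, before blaming colloids. It cannot explain a high one.

Could the denominator be too small? Metal concentrations below a mine can swing between day and night, and a single grab sample could miss the peak that the samplers integrated. Here the filtered water is collected throughout, so the two cover the same period. Pb lost to the filters could also inflate the ratio, but clear water gives little filter cake, and it would take large, oddly uniform losses to disguise a mainly colloidal pool at all six sites. Fast flow and the boundary-layer correction leave little room for a large error on the uptake side.

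Then there is whether the chemistry makes sense. At pH 7.8 and this alkalinity, little Pb will be free ion, and much of it should be in carbonate complexes. Those are small and dissociate quickly enough for DGT to collect them, so a high ratio is reasonable. Iron colloids or strong organic binding would have lowered it if they dominated. Lability doesn't prove that animals take the metal up, but that is what the next stage measures.

I'm confident the classification holds, and the remaining 10–20% is too small to alter it. I'll send all six sites forward to invertebrate sampling, with none going to colloid fractionation.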